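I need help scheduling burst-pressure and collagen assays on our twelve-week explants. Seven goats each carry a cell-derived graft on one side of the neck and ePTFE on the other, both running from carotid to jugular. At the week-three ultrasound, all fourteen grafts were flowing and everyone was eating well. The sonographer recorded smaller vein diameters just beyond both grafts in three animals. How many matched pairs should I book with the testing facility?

Hold the booking and have your veterinarian see those three goats today. Either material can constrict the jugular outflow by about week four, and with both sides affected, brain edema can kill a goat whose grafts still flow.

Agree on neurological humane endpoints now. Image everyone's jugulars weekly, and those three more often. Treat dullness, head swelling or staggering as emergencies.

Provisionally allow for losing a third, leaving four or five pairs, possibly fewer. Experience elsewhere is inconsistent, so revise that allowance from your follow-up. Give future goats one graft, sparing the opposite vein.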